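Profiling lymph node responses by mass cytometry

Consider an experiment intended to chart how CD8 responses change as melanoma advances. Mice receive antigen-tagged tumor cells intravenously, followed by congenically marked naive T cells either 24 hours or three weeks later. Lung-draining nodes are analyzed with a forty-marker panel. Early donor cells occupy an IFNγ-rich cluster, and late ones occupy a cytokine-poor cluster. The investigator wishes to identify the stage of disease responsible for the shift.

The 24-hour gap is the critical feature. Many injected tumor cells are dying then and may stimulate antigen-presenting cells, so the IFNγ-rich cluster is probably a product of inoculation. Within about a week, small lung nodules can still activate naive cells while yielding few effectors. This requires neither continued growth nor tumor in the node. No number of markers can separate disease stage from time since injection in the two-group design, so it must be extended.

1. Transfer cells at about days 1, 7 and 14, and into unchallenged mice. Regard day 1 as the positive control and day 7 as the central test. Keep the delays to harvest identical.

2. Repeat with a stable line that spares nodes, since an aggressive line may invade during the assay.

3. Determine node status on transfer and harvest days by quantitative PCR for a tumor transcript, normalized to a housekeeping gene. Unchallenged nodes define the threshold, and spikes of 1 to 1,000 tumor cells define sensitivity. Confirm by culture outgrowth.

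4. Collect one cohort 24 hours after transfer to capture the transient rise in CD69. Collect another at five days, and restimulate with peptide for five hours with a secretion inhibitor before staining IFNγ.

5. Include IL-4, IL-5, IL-9, IL-10 and IL-17 in the panel to detect other fates. Verify division by dye dilution on a fluorescence cytometer.

Cells that induce CD69 and divide but make little cytokine are incompletely differentiated. Finding them in clean nodes draining stable tumors excludes invasion and progression as requirements. Ignorance is a reasonable interpretation only when CD69 stays at baseline.

The supporting evidence is narrow, and other laboratories and antigens have given mixed results. Run a pilot of the day 7 groups before assuming that a new model behaves this way.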